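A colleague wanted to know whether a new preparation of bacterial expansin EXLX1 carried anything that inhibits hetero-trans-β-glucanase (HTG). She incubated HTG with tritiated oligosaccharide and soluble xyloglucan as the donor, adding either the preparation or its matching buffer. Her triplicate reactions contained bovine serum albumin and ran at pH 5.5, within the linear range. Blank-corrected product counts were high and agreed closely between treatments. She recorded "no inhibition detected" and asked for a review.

Her conclusion stands. Equal counts with and without expansin at pH 5.5 would deserve suspicion if she were looking for stimulation on insoluble cellulose. In that setting even good expansin gives little response at HTG's optimum, and one chooses the pH by the contrast between treatments, usually arriving at 4.5.

Her donor, however, was soluble xyloglucan. Expansin's stimulation depends on cellulose and is not expected with this substrate, so there is no hidden boost for a different buffer to uncover. Her question concerns whether HTG still works normally, and the enzyme's optimum gives a strong signal against which to see a loss.

The ordinary analysis is appropriate. She should divide mean corrected counts with the preparation by those with buffer, and report that ratio with its confidence interval. A value close to 1 with a narrow interval indicates no appreciable inhibition at this dose under these conditions. Albumin was present in both arms, and the blanks and linearity were in order. She can file the result without repeating it across pH values.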